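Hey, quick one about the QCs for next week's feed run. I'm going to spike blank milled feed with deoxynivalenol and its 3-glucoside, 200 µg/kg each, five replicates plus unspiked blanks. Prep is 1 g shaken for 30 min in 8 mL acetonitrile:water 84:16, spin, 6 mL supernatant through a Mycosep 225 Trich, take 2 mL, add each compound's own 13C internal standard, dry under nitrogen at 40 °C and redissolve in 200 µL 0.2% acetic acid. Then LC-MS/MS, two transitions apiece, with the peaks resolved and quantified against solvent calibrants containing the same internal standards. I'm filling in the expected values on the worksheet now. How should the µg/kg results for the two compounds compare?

Your 2 mL aliquot represents 0.25 g of feed, so complete recovery would put each compound at 250 ng/mL in the vial. The matched 13C standards should correct for drying losses and for ion suppression relative to the solvent calibrants. However, they go in after extraction and clean-up, which the calibrants never experience, so anything lost in those steps stays lost.

That matters most at the Mycosep. Its adsorbents hold back polar matrix components while letting ordinary trichothecenes through in 84:16. Deoxynivalenol passes well, but the added glucose makes the glucoside much more prone to stick to polar adsorbents in such acetonitrile-rich solvent. For the two results to agree, the column would have to pass both about equally, and I would expect it to retain most of the glucoside. Its internal standard peak would still look healthy, because that never met the column.

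The glucoside may also extract less completely with only 16% water. That pushes in the same direction, although for a fresh spike it is probably the smaller loss.

So both have a nominal value of 200 µg/kg, but they are unlikely to read alike. Expect deoxynivalenol at roughly 160–200 µg/kg and the glucoside far lower, probably well under half its spike and possibly below quantification. Before next week, spike blank extract just before and just after the column to measure that loss. If you need to report the glucoside, skip the Mycosep and dilute and inject, or use a clean-up validated for it, ideally with a more aqueous extraction. Adding the internal standards before clean-up would correct a moderate loss, but cannot rescue the measurement if almost nothing gets through.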